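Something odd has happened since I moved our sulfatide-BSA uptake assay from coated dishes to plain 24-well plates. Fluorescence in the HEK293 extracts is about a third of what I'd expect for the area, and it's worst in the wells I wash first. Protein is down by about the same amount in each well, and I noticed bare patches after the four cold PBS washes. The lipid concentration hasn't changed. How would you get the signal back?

Coat the plates, because you're washing the cells off. HEK293 cells grip plain plastic poorly, especially in cold PBS, and the matching drop in protein suggests that uptake per cell is unchanged.

1. Use tissue-culture-treated plates with your previous coating, or add 250 µL of 0.1 mg/mL poly-D-lysine per well for an hour, rinse three times with sterile water, and dry.

2. Seed about 75,000 to 100,000 cells per well two days ahead, aiming for 70 to 80% confluence, since overgrown layers peel.

3. Wash with PBS containing calcium and magnesium, which support adhesion. Keep it cold to stop uptake, run 500 µL down the wall, and remove it by pipette instead of vacuum.

4. Work one row at a time with equal timing. Your first wells may be getting the hardest jet or the longest wait, so spread treatments across the wash order too.

Try a few coated and uncoated wells first, checking them under the microscope before and after washing. Protein and fluorescence should recover together. Include a coated, cell-free well with sulfatide-BSA as a blank, because the negatively charged lipid can bind polylysine, and keep normalizing to protein.

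If cells still lift, suspend them deliberately in cold PBS and wash by spinning at 300 × g for five minutes, changing tubes before extraction.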